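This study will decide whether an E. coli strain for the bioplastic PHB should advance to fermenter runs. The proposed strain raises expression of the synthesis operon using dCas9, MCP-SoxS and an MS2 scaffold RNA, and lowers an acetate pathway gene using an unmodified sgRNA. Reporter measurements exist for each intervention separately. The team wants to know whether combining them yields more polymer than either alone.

Yield will be interpreted only after both interventions are shown to work together. An unmodified sgRNA appears to outcompete scaffold RNA for dCas9 and can largely abolish activation regardless of its target. A poor combined yield could then be mistaken for a metabolic limit.

1. We will first rebuild the repressing guide so that both guides use the b2 scaffold with one 3′ MS2 hairpin. This is the most important change.

2. The activating guide will bind about 81 bases upstream of the operon's transcription start. The repressing guide will bind downstream of its target promoter, where SoxS recruitment should not prevent repression. We will confirm knockdown at that position.

3. We will supply enough MCP-SoxS for both guides and monitor uninduced expression, because modelling suggests that extra MCP-SoxS raises background along with activation.

4. Guides will be expressed moderately from low-leak promoters, since matched guides can still saturate dCas9. We will not rely on shorter spacers or extra dCas9, which offer only partial rescue.

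5. We will measure both reporters, normalised to cell density, with neither guide, each alone and both induced.

6. We will repeat those conditions with a repressing guide that has no binding site. Its induction should leave activation unchanged. If activation falls, we will reduce repressor expression and verify that the real guide still represses adequately.

7. If activation is weak only when the repression site is present, even with that guide uninduced, we will suspect leak and tighten its promoter.

8. Once these checks pass, we will compare PHB per gram of sugar across the four conditions in independent cultures. The strain will advance if the combination exceeds both single interventions, allowing for replicate uncertainty.

Experience with mixed scaffolds varies between laboratories, and the affinity difference has not been measured. Our conclusion will therefore rest on the controls in this strain.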